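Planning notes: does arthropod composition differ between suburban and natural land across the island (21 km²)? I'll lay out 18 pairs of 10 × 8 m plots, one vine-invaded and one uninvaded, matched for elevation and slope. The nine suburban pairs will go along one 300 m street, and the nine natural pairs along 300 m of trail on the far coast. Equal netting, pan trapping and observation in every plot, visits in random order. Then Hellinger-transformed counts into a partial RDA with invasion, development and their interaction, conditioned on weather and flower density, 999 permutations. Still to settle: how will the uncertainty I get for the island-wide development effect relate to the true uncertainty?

The uncertainty I get will be too small, probably by a wide margin. For an island-wide development effect, this layout has one suburban site and one natural site, although the analysis will treat it as having many replicates of each.

Plots along one 300 m street share soil, rainfall, wind exposure, gardens and a local pool of arthropods, and many flying insects can cross the whole stretch. The trail plots share a different set of conditions on the opposite coast. Development is therefore completely confounded with location. The residual variation measures how plots differ within a street or trail, whereas the island-wide question depends on how streets differ from other streets and trails from other trails. I will have no estimate of that.

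Permuting plots or pairs between the two categories assumes that they would be exchangeable if development had no effect. Two distant sites would probably differ anyway, so I could easily get p = 0.001 with no development effect at all. Conditioning on weather and flower density removes only a little of what distinguishes the sites. Random visit order and equal effort protect against sampling bias but add no replication. Permuting whole sites would be the right level, but two sites cannot give a useful test.

The invasion comparison is in better shape, because it is replicated within pairs, though it describes these two places. The interaction would show only whether the vine's effect differs between this street and this trail.

I should spread the same 18 pairs over independent locations, ideally nine separate suburban areas and nine natural ones, interspersed across both coasts. If that many are unavailable, six of each with one or two pairs apiece would still help greatly. I will then test development by permuting whole locations, and invasion by permuting within pairs. If the layout cannot change, I can report only a difference between one street and one trail.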